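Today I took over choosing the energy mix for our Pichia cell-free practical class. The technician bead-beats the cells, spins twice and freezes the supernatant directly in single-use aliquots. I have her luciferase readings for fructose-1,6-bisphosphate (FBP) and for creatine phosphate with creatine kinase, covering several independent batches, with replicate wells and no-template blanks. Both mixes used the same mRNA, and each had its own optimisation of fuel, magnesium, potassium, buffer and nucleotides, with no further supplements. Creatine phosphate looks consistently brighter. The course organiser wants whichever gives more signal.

Is there any reason to distrust this ranking? FBP can lose unfairly when a lysate has been gel-filtered or dialysed. It relies on the lysate's own glycolysis, and desalting probably strips out small molecules needed there, while creatine phosphate with its kinase carries on regardless. Our supernatant, however, goes straight from the centrifuge to the freezer. Its small molecules are still present, so that explanation does not apply. I can analyse this as an ordinary side-by-side comparison.

First, I will match the readings to the plate map and confirm that lysate fraction, incubation time and luminometer settings were the same for both mixes. I will also check that the brightest wells fall within the instrument's linear range.

Second, I will subtract the matching no-template blank from each reading and average the replicate wells. That leaves one value per mix per batch. The batch is my independent unit, since repeated wells mostly tell me about pipetting.

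Third, I will divide the creatine phosphate value by the FBP value within each batch and take the logarithm. Pairing this way stops an unusually active lysate from dominating the answer.

Fourth, I will calculate a 95% confidence interval as the mean log ratio plus or minus t × s/√n. Here s is the standard deviation of the log ratios, n is the number of batches, and t is the critical value for n − 1 degrees of freedom. Back-transforming gives a fold difference, which I will plot alongside the individual batches.

Finally, I will make the recommendation. If the interval lies above one, we order creatine phosphate and kinase and use the technician's optimised recipe. If it includes one, I will say that the difference is unresolved and let price and convenience decide. Either way, the lysate preparation stays as it is.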